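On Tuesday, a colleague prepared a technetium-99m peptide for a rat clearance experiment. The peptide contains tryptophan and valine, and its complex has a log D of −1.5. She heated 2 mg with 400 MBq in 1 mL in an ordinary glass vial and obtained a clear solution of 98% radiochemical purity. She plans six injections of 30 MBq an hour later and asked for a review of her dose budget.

Most people would multiply activity by purity and decay, and here that is right. Glass can capture most of a peptide with hydrophobic residues when only a few micrograms are present, which calls for silanized vials and carrier. Her vial holds 2 mg, hundreds of times more, so the wall can take only a small share. The calculation gives 400 × 0.98 × 0.89, or about 350 MBq, comfortably above the 180 MBq required. She should keep her vial, assay each syringe as usual and proceed.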